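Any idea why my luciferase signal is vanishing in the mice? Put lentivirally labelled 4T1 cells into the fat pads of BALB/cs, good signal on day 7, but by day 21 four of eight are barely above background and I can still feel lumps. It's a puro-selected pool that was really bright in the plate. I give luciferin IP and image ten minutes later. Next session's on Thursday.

My best bet is immune selection against the labelled cells. BALB/c mice can respond to luciferase, and to GFP if your vector carries it, and the timing fits. In a mixed pool, dim cells then take over, helped by silencing once puro is gone. Missed IP injections and necrotic, poorly perfused tumours are the other main candidates.

On Thursday, caliper the lumps, give fresh luciferin at 150 mg/kg and image every few minutes from 5 to 30 minutes, because the peak shifts as tumours grow. Shave the area and face it towards the camera. Reinject any dark mouse: if it lights up, delivery was the problem. A growing lump that stays dark suggests reporter loss or necrosis, while a shrinking one suggests rejection.

At endpoint, cut the dark tumours open to look for necrosis, and culture some viable rim, using 60 µM 6-thioguanine to select the 4T1 cells. Comparing light per cell with your original pool will tell you whether they've lost expression.

This cohort can still give you caliper data and lung colony counts, but don't use the signal to judge burden or humane endpoints. Next time, try a luciferase-only line that stays stable off puro. If that fades too, use reporter-tolerant mice on a BALB/c background, or NSG mice if you don't need intact immunity.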